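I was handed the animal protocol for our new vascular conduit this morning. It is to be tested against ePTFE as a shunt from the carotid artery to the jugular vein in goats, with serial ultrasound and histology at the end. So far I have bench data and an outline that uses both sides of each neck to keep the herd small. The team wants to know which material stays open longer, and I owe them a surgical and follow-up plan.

I will recommend one graft per goat, with the opposite jugular kept intact. The outline is economical, but those two veins drain the head, and either conduit can cause stenosis where it joins the vein. If I use both, I am relying on collaterals that may not cope. We could be euthanizing goats for brain edema around the fourth week.

For allocation, I will randomize material and side, with equal numbers on the left and right. The spare side can have a sham operation if we need that control. Four goats per material would tell us only about feasibility, so the team's question requires a larger order.

What if I am told that two grafts per animal are unavoidable? Then I want neurological humane endpoints signed off and a few goats followed beyond four weeks before the rest start. Enrollment becomes n/(1 − p) for n finishers. With a placeholder loss fraction of one third, twelve finishers means eighteen enrolled.

The sonographer needs to cover both outflow veins along with the graft every week. If both veins narrow, my first concern is the brain. That finding triggers prompt veterinary review and closer checks, even in an alert goat with a well-flowing shunt. Barn staff must call immediately for head swelling, dullness, head pressing, ataxia, blindness or seizures.

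I will ask pathology for sections of the venous junction and outflow vein, because an apparent thrombosis may really be neointimal overgrowth. Any early death also gets a brain examination. My patency calculation will include every graft we put in, since dropping stenosis casualties would flatter it.

I should be honest that labs have had mixed outcomes and these precautions are unproven. The operated vein can narrow regardless. I will check the risk against our first animals' scans and replace my placeholder with our own losses.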